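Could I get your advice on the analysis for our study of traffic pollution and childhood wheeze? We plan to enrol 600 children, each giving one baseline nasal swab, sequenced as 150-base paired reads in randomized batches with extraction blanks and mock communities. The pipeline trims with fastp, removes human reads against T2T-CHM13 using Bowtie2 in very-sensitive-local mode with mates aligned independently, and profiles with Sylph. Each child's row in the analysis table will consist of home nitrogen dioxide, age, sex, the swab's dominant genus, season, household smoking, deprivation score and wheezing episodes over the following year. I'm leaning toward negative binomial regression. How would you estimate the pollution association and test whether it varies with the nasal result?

Negative binomial regression suits these counts, since a few children will probably contribute many of the episodes. What needs checking is whether anything between nose and table could distort the dominant genus.

Most reads will probably be human. Sensitive local alignment may discard some bacterial reads with them, and treating mates independently may let a human read through when only its partner aligns. Neither is likely to matter here. Small bacterial losses should change the leading genus only in near ties, while stray human fragments are unlikely to supply the genome-wide k-mer matches Sylph needs to call an organism. Surviving human sequence would matter for releasing reads, but none enters your table. Reagent DNA could dominate a sparse swab, though your blanks should expose that, the mocks should reveal extraction bias, and randomized batches keep batch effects from tracking pollution. I see no reason to alter the pipeline.

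Interpretation is less secure. Pollution may influence which genus dominates, so adjusting for genus could remove part of the association you want. One swab also captures a changeable community, and 600 children divided among several genera will probably reveal only fairly large differences in slope. A null interaction would therefore be weak evidence that the association is uniform.

Go ahead with the negative binomial model, using continuous nitrogen dioxide and adjusting for age, sex, season, smoking and deprivation, with log follow-up time as an offset if it varies. Report the rate ratio per 10 µg/m³ with its confidence interval as your main result. Then add genus, pooling rare categories by a rule fixed before seeing outcomes, and compare models with and without the pollution-by-genus interaction in the same children using one likelihood ratio test. Present the genus-specific rate ratios and intervals whichever way that test falls.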